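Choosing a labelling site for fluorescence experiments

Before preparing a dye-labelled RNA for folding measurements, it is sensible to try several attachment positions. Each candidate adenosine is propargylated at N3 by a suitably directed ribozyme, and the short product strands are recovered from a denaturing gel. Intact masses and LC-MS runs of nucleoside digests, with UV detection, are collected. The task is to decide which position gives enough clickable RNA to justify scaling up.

The ranking depends above all on counting the right species. In gel-purified samples, the useful product lies 28 Da above the parent. N3 propargylation exposes C2 to water, the six-membered ring opens, and the formamide so formed loses its formyl group. The resulting aminoimidazole still couples to azides. Because conversion appears essentially complete, scoring sites by the +38 Da adduct or the +56 Da formamide can make every position look like a failure.

1. Calculate three targets for each strand by adding 38.02, 56.03 and 28.03 Da to its unmodified mass. For another alkyl increment Δ, use Δ, Δ + 18.01 and Δ − 9.98. Methyl or allyl controls convert only partly, so count all their forms.

2. Measure unmodified RNA, crude reaction and purified product. A peak that moves from +38 to +28 Da supports the assignment. Do not discount it as a dimethylated contaminant or a damaged alkyne.

3. Estimate the modified fraction by dividing the summed product signals by the sum of product and parent signals. Treat this as approximate, since ionisation can differ and gel excision can enrich one species.

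4. Resolve doubtful cases from the digests in positive mode. Extract m/z 296.13 for the aminoimidazole, 324.13 for the formamide and 306.12 for the intact adduct. If 306.12 persists, compare its retention time with N1, N6 and 2′-O standards, as these isomers are stable. Do not rank sites by a new UV peak. The product appears to absorb poorly at 260 nm and can co-elute with guanosine, leaving reduced adenosine as the only sign.

5. Click a portion of each candidate to biotin azide under copper catalysis, and compare the gel-shifted fractions. Scale up a site that performs well in both this test and the mass analysis.

These expectations apply to ordinary adenosine. The 1-deaza and 7-deaza analogues remain at +38 Da, while 1-deazaadenosine and deoxyadenosine can also lose the base. The pathway is inferred, and neither its speed nor the responsible purification step is established, so repeat the three-mass search if scale-up changes the workup.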